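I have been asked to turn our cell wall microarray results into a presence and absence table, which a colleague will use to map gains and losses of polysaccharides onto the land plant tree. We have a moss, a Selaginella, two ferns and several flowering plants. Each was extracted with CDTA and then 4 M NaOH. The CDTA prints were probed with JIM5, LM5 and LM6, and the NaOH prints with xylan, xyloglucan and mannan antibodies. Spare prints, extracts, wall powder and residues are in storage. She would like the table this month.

Any zero I enter could become an evolutionary loss on her tree, and I cannot yet score pectin for Selaginella. Spikemosses release homogalacturonan, galactan and arabinan epitopes mainly in NaOH, and nobody put a pectin antibody on those prints. A blank CDTA spot would be expected even with plenty of pectin in the wall.

Here is what I need to do first.

1. I will probe the Selaginella NaOH prints with JIM5, LM5 and LM6. Although alkali removes methyl esters, JIM5 can still detect homogalacturonan after 4 M NaOH. Its performance after alkali varies between labs, so I will add LM19 for unesterified homogalacturonan. Matching CDTA prints come next, as stocks allow.
2. I will pilot both pectin and hemicellulose antibodies on both extracts of the ferns and anything else we have never checked. Selaginella hemicelluloses can stay on NaOH alone.
3. For each antibody, I will calculate NaOH signal / (CDTA signal + NaOH signal), using unsaturated spots that represent equal starting wall mass. An extract can be left out only if it consistently contributes next to nothing.
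4. I will check surprising positives by pretreating prints with rising doses of an enzyme specific to that polymer, beside buffer controls. Real signal should fade.
5. Before scoring pectin as scarce or absent, I will have sugars measured in the wall powder, both extracts and the residue. Much may remain unextracted, and longer soaking will not solve that. Immunolabeled sections can show what stayed behind.

An epitope verified in either extract gets scored as present. Until then, any Selaginella pectin blanks go in as unknown. I will also tell her that these signals are semi-quantitative, that NaOH spots cannot supply a character for native esterification, and that the pattern is well supported in only one spikemoss species, so our own paired prints must settle it for ours.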